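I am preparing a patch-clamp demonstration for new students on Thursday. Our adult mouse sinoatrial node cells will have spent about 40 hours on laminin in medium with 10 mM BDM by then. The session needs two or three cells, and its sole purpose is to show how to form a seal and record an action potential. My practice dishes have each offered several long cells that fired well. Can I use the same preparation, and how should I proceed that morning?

Wash out the BDM, choose your best spindles and patch as usual. You need only a few cells and are making no population claim, so selection is harmless.

Trouble arises when the whole culture must stay intact. By 40 hours, BDM allows shortening and rounding like unsupplemented medium, sparing only a few cells. For that job, 20 µM (S)-nitro-blebbistatin preserves length and spindle fraction, while about 6.5 µM blebbistatin preserves length but loses some spindles. Outcomes vary among labs, so inspect your dishes before class.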